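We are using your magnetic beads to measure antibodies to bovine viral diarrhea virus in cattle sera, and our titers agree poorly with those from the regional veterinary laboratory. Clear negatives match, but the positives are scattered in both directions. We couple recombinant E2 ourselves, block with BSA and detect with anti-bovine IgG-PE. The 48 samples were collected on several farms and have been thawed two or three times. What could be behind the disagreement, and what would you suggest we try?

Most likely the two tests measure different antibodies, so first ask the laboratory which method and strain it uses. Neutralization titers reflect only part of the E2 response and depend heavily on strain. ELISAs against NS3 (p80) or Erns measure different responses altogether, and cattle given killed vaccines often have little NS3 antibody.

E2 also differs considerably between BVDV-1 and BVDV-2, so herds with different exposures could scatter in both directions. Plot the paired log titers by farm and vaccine history. Clustering would support this explanation, and I would then couple type 1 and type 2 E2 to separate bead regions. Use mammalian or insect cell protein, and check its folding after coupling with a conformation-dependent monoclonal.

Next, check how you calculate titers. Sera can plateau at very different heights on beads, which EC50s and scaling curves to their own maxima both ignore. Retest about 12 discordant sera in eight fourfold dilutions from 1:100 alongside a pooled positive standard, and overlay the unscaled curves. If plateaus differ widely, see whether area under the background-subtracted curve or the 1:100 signal agrees better with the laboratory. If strong sera share one ceiling, read them against the standard at higher dilutions.

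Include BSA-only beads and a no-serum well, because BSA can carry bovine IgG that your conjugate detects. Matching negatives make this less likely, but switch to fish gelatin if you see background. Two or three thaws are unlikely to matter.

If disagreement remains, request neutralization against both types on those same aliquots, treating twofold differences as normal assay variation.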